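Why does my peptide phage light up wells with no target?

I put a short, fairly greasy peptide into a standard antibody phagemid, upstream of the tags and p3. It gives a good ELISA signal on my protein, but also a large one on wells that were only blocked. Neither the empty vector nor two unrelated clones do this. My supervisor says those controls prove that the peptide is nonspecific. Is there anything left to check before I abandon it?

Yes, try the same peptide with a much shorter linker. Antibody vectors often leave around 25 residues between insert and p3, and a selective but greasy peptide can stick to blocked wells when attached to that stretch. None of your controls contains both your peptide and the linker, so none rules this out. Adding blockers would not separate them either.

Use inverse PCR to take out the tags and amber codon, leaving three alanines between peptide and p3. Anti-phage detection will still work. Skip the customary flexible spacer unless you lose target binding.

Now put four preparations on one plate: long and short versions, each with and without peptide. Equalize the virion concentrations and dilute each across target and blocker-only wells. If the short version retains target signal and sheds background, keep your peptide and use that vector. If it still sticks, look into plastic or blocker binding.

This fix rests on just one peptide-vector pairing in milk, and why it works is unknown, so let your plate settle the question.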